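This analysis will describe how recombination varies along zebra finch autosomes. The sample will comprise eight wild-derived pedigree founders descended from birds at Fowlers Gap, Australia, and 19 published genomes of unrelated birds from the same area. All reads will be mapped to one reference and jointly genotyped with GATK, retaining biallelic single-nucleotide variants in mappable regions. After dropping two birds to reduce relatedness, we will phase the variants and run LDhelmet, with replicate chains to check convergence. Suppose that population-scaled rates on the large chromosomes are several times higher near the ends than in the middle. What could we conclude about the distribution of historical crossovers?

If this map turned out wrong despite converged chains, I would look for something in the input that every chain shares. My first suspect would be pooling two collections, since genetic differences between them could create linkage disequilibrium and lower the inferred rates. But both derive from the same locality, in a mobile species with a very large population and little local structure. Some drift or relatedness among the founders is possible, but it should be small and act broadly across the genome. To produce this pattern, it would have to affect the middles of many chromosomes strongly while sparing their ends, which seems very unlikely.

Next I would suspect genotyping and phasing errors, which break up haplotypes and can look like recombination. Joint calling doesn't remove every difference between datasets, and chromosome ends can be harder to sequence. Still, the analysis is restricted to mappable regions, and finch variants are dense. Errors could distort local peaks, but a severalfold rise across broad terminal regions of multiple chromosomes is much more than I would expect from them.

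Finally, LDhelmet estimates the product of recombination rate and local effective population size. Selection at linked sites can reduce that size in chromosome middles and enlarge the contrast. This probably contributes, and comparing diversity along the chromosomes would indicate how much. However, linked selection is strongest where recombination is already low, so it would mainly amplify a real gradient.

I would conclude that historical crossovers on the large autosomes were concentrated towards the ends, with much lower rates per base in the interiors. That is a sex-averaged pattern over many generations in this population. I would report the severalfold figure as a contrast in population-scaled rates, since the exact per-meiosis ratio may differ somewhat.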